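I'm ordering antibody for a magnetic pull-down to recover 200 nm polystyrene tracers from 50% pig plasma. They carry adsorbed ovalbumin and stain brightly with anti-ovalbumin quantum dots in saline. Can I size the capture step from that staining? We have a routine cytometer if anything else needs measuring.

Measure access in plasma before ordering. Even without free ovalbumin, labelling may reach only 5–20% of the saline signal, probably through screening by loosely associated proteins. Few coatings have been checked.

Run a constant 10¹¹ particles/mL or so, making each cytometer event sum many otherwise undetectable particles. Titrate probe in both media, without washing, and compare background-subtracted plateaus. Also stain plasma-exposed, washed particles in saline, and read prestained particles in plasma. Full signals exclude protein loss and optical interference, respectively, implicating hindered binding. Extra antibody may not overcome that, so pilot the capture in plasma.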